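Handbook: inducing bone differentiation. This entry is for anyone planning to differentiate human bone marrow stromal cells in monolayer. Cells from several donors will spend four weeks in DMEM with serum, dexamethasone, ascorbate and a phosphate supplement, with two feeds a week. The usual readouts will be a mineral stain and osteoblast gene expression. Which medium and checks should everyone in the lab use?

1. Supplement with 3 mM sodium phosphate, mixing dibasic and monobasic solutions to pH 7.4. In DMEM containing 1 mM phosphate, this holds the total near 4 mM. The customary 10 mM β-glycerophosphate must be hydrolyzed first, so free phosphate plunges at each feed and rebuilds at a rate that varies with donor and differentiation stage.
2. Include induced wells without added phosphate when collecting RNA, because osteoblast markers shift with dose. Our bet is that dissolved phosphate does some of this directly.
3. At day 28, extract washed cell layers in 1 M hydrochloric acid and measure calcium and phosphate colorimetrically. Bone's molar ratio is 1.63. Well below that, our first suspicion is spontaneous precipitation, and the stain will be positive regardless.
4. Check your first run, since results differ between labs. With two or more donors and cell-free wells, compare no supplement, 3 mM sodium phosphate, and 3 and 10 mM β-glycerophosphate. Measure medium phosphate around feeds and the final ratio.
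5. Adjust the sodium phosphate dose if you get no mineral, a low ratio or cell-free deposits. Otherwise, adopt 3 mM.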